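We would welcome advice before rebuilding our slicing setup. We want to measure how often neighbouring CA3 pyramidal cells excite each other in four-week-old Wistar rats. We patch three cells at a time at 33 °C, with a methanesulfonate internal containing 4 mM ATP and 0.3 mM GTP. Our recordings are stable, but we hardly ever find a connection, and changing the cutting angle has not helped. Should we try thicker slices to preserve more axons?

Change the pipette solution first. Positive pressure pushes internal solution into the tissue as you approach, and its ATP and GTP may shut down transmission before you break in. You could obtain stable recordings and detect 1% or less in tissue that is about 4–5% connected. Thicker slices would not fix that.

Put most of your effort into a direct comparison. Prepare your internal with and without both nucleotides, and interleave them in separate slices, so that earlier spill cannot affect the nucleotide-free condition. Match age, temperature, subregion and cell spacing. Keep pressure low, avoid repeated approaches, and monitor rundown. Plan on about 500 tested directions per solution to tell 1% from 4%; a complete triplet supplies six.

For each solution, calculate connections divided by tested directions. Divide the nucleotide-free rate by the standard rate, using intervals that account for clustering by animal. A ratio clearly above one points to masking.

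Next, fill and reconstruct the cells. If axons often contact the dendrites of apparently unconnected partners, severing is a poor explanation. Do not count every contact as a synapse.

If you can, check without pipettes too. Image a sparsely expressed, soma-targeted voltage indicator at 1 kHz and room temperature. Keep only cells with ten or more spontaneous spikes, as sources and as targets. Average each target around the source's spikes and scale by the target's own spike height. Count fast-rising, slowly decaying responses beginning within about 2 ms. Drop noisy directions and those with cross-talk, common within 50 µm, from both counts. Verify that unconnected neighbours show nothing and that AMPA receptor blockade abolishes the responses. Expect to miss weak inputs.

Support for this effect is still narrow, and spill is an unproven explanation, so let your comparison decide. Until then, describe your figure as a detection rate and state the solution.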